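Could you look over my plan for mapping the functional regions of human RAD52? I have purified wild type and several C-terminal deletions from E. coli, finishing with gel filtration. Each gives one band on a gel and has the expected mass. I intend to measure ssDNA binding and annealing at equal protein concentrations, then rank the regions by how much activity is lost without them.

Add a separation first. Recombinant RAD52 can contain open and closed rings that match by SDS-PAGE, intact mass and circular dichroism, and gel filtration may leave them mixed. Closed rings can bind ssDNA roughly tenfold more weakly and lack RPA stimulation. Because C-terminal deletions can favor closure, your ranking might simply track ring composition.

Run every preparation on Resource S in 25 mM HEPES pH 7.0 with reductant, using a 0.2–0.6 M NaCl gradient. Open rings elute first, but deletions alter charge, so identify the peaks by electron microscopy class averages. Results differ between labs, and you may find only closed rings.

If both forms appear, hold the salt at the first peak for five column volumes before resuming, and gel-filter each pool separately. Compare open with open at equal ring concentrations, counting ten subunits per ring, or eleven if you must compare closed pools.

A defect that vanishes suggests that the region controls ring opening. One that remains in open rings suggests another role, which needs a direct binding test.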